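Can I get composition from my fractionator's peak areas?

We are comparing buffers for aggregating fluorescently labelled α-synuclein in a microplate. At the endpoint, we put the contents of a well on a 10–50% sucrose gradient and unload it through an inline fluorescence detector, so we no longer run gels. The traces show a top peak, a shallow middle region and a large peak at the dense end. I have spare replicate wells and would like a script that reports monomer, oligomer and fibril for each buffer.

Your script needs an input that those traces lack. Fibrils and dense oligomers can both travel to 50% sucrose, and your detector sees the label on both. Integrating the last peak as fibril could make a buffer that favours oligomers appear to favour fibrils.

Pool the spare wells for each buffer without sonicating and keep an unspun aliquot. Give the remainder 30 minutes at 100,000g with no sucrose, which pellets fibrils while dense oligomers can remain above. Measure s, the supernatant concentration relative to the aliquot. Then immediately run the supernatant on your gradient for 4 hours at 113,000g. Set the monomer window using fresh labelled protein, and let m be its share of everything recovered, including the bottom.

Have the script return 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer. Aggregation can quench dyes, so check signal and recovery against SDS-PAGE.

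This behaviour has been described mainly for one γ-synuclein variant. In each buffer, confirm that control fibrils pellet, and use electron microscopy to check that the pellet is fibrillar and any remaining dense peak is not.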